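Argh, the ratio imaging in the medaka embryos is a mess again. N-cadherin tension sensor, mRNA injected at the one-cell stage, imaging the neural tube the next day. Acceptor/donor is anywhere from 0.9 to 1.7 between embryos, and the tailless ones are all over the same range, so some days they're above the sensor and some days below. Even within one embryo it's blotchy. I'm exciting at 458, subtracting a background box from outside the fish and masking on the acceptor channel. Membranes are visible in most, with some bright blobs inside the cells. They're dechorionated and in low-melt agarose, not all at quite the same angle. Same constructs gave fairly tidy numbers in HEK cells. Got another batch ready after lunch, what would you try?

My best bet is that you're measuring dim membranes mixed with autofluorescence and sensor trapped inside cells. A box outside the fish misses tissue background, and an acceptor mask favours those blobs, which are probably ER, Golgi or endosomes. Bright HEK cells would hide much of this.

Before lunch, reanalyse five existing embryos per construct. Draw regions along clear junctions, exclude blobs and saturated pixels, and divide summed acceptor by summed donor after background subtraction. Check channel alignment too, as a one-pixel shift makes thin membranes blotchy. If the spread shrinks, the mask and pixel noise were much of the trouble. Then plot ratio against brightness and depth. Drift in dim embryos suggests background, while drift with depth suggests unequal loss of the two colours, my next suspect.

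This afternoon, image three uninjected siblings at identical settings and use their neural tubes to estimate background in each channel. Pick healthy, stage-matched embryos with membranes at least three or so times that level. Mount them dorsal side towards the objective and image the same region at a fixed depth, say 20 to 40 µm. Alternate sensor and tailless, aiming for eight to ten of each, with power and gain locked. Collect both emissions simultaneously at 458, and add a 514 acceptor image, assuming it's a YFP, to measure expression independently of FRET. Compare embryo averages within the day, expecting tailless to be higher if the sensor is loaded. Check that tailless reaches junctions like the sensor, since a mislocalised control makes a poor baseline.

If the brightest embryos are the blobbiest, you're probably overloading trafficking, so try half and a quarter of the mRNA next time. If all are dim, check the RNA on a gel before raising the dose.

Should tailless still scatter widely, try donor FLIM, or acceptor photobleaching on a few junctions, which should brighten the donor if there's real FRET. Until that control is tight, I wouldn't read anything about tension into the day-to-day reversals. Once it is, confirm force dependence with a Rho-kinase inhibitor, which should raise the sensor's ratio relative to vehicle.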